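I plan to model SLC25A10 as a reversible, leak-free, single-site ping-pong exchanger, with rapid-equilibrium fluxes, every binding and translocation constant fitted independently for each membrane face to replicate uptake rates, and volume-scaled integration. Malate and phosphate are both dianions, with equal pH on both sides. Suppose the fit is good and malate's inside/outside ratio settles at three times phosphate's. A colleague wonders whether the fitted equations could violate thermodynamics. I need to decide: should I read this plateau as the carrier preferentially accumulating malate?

One-for-one exchange of two dianions moves no net charge, and there is no pH gradient to drive it. Net flux must therefore stop when the inside/outside ratios of free malate and phosphate are equal. Binding preferences can change how quickly that point is reached, but cannot move it.

The equations respect this only if the constants obey detailed balance: the product of rate constants around the exchange cycle, including binding and release, must be the same in both directions. Fitting every constant independently does not enforce that, and a good fit to uptake rates does not guarantee it. A threefold difference at the plateau means the cycle products differ threefold, equivalent to an invented driving force of RT ln 3, about 2.7 kJ/mol at 25 °C. My colleague is right.

I should calculate one constant from the others using the Haldane relation, refit, and confirm that the two ratios converge. The present plateau is an artefact of thermodynamically inconsistent parameters and should not be read as preferential malate accumulation.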